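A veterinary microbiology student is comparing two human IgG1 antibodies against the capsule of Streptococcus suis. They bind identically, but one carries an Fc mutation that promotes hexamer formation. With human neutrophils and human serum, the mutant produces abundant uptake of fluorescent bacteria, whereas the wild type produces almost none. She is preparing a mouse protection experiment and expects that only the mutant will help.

**Question 1. Does her assay justify that expectation?**

No. The mice will use their own complement. A wild-type IgG1 that is nearly silent in human serum can support phagocytosis in mouse serum and protect animals, so her assay may exaggerate the mutant's lead.

**Question 2. What should she measure before deciding?**

She should titrate both antibodies twofold from 8 µg/mL in 2.5% serum from her mouse strain, which is usually sufficient with human neutrophils. She should run 2.5% IgG/IgM-depleted human serum in parallel. Each serum needs no-antibody and irrelevant IgG1 wells, plus both antibodies with heat-inactivated serum (56°C, 30 minutes) to test complement dependence. From the raw curves in each serum, she divides wild-type by mutant concentration at equal uptake.

**Question 3. What if that ratio is much smaller in mouse serum?**

She should plan for a smaller difference in animals, with the mutant probably still ahead. The effect has scant support beyond pneumococcus, so she should check it by giving the wild type at the mutant's dose and threefold higher, following bacteremia and survival in each sex.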